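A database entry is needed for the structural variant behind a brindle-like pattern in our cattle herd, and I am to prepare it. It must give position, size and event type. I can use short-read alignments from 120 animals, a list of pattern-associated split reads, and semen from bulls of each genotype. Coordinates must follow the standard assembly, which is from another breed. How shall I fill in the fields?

I would be deriving physical boundaries from reads fitted to someone else's genome. Where that genome has no counterpart for a piece of DNA, the software may use the nearest likeness, often a short repeat, and clip whatever overhangs. This reproduces the same false boundary in carrier after carrier.

If our herd has a segment that the assembly lacks, the outermost split reads could include a distant, unaffected repeat. Subtracting their coordinates might turn a few kilobases into a few hundred, and having 120 animals would only make the mistake look better supported.

So a cluster does not earn the name of breakpoint by being sharp and associated. I'll list every site, including mate and supplementary positions, and obtain long reads from long-range PCR across each, using bulls homozygous for either allele. The flanks of the recovered sequence will give the position, and its corrected consensus the size. I'll describe the event relative to the assembly. Before submitting, I'll build that allele into a working copy of the reference, remap the herd and confirm that none of the original clusters remains.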